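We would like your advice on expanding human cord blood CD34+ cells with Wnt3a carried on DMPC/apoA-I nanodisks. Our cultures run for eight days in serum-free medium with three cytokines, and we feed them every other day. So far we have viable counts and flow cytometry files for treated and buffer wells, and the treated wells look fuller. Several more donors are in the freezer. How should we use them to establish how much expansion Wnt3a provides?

Your treated wells receive eight days of phospholipid and apoA-I along with the Wnt3a, while your controls receive none of the three. That comparison measures the whole preparation. In cultures of sorted mouse Lin− Sca-1+ c-Kit+ (LSK) cells, disks without cargo can raise both total and absolute LSK numbers, so some of your gain could belong to the carrier.

Nor can you assume that an HDL-like particle would only work against you. HDL suppression is known mainly from mutant or fat-fed mice and LDL-stimulated cultures, where it may be undoing cholesterol-driven growth. Evidence for expansion by empty disks is thin, however, and human cells in your medium could respond in either direction. Find out as follows.

1. Split every donor among buffer, empty disks and Wnt3a disks. This matters most. Match lipid composition, lipid and apoA-I doses, and feeding schedule, remembering that the loaded stock may also contain empty particles.
2. Equalize any residual detergent, and run several empty-disk doses for the full eight days.
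3. Multiply each viable count by the CD34+ fraction of viable cells. Report total and CD34+ numbers, since a steady percentage can conceal expansion.
4. Within each donor, divide empty by buffer for the carrier effect, and loaded by empty for the added Wnt3a effect. Use paired comparisons across donors.
5. Assess signaling separately from growth. Empty disks can expand mouse cells without detectable β-catenin stabilization, so a flat blot cannot clear the carrier.
6. If you track labeled disks, report signal per cell within each gate and include an early sample, because division dilutes label and can change the population.

The loaded-to-empty ratio answers your question. Describe it as a change in CD34+ cell number until transplantation shows whether functional stem cells increased.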